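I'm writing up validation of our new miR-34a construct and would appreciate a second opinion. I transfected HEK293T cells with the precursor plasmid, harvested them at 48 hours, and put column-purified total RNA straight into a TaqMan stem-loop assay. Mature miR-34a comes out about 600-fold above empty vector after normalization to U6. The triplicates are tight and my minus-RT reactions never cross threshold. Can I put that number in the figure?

Your RNA came straight from cells loaded with precursor-encoding plasmid. Columns let some through, and TaqMan stem-loop assays can detect it, mainly after reverse transcription. Minus-RT reactions can therefore stay negative while the fold change is inflated.

Treat 5 µg from each condition with 4 units of DNase I in buffer with RNase inhibitor (37°C, one hour), alongside enzyme-free duplicates. Add EDTA to 5 mM, inactivate (75°C, 10 minutes), and assay 10 ng. Normalize to U6 and compute 2^(ΔCt treated − ΔCt mock). Anything clearly above one indicates DNA interference. Plot the fold change from treated samples.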